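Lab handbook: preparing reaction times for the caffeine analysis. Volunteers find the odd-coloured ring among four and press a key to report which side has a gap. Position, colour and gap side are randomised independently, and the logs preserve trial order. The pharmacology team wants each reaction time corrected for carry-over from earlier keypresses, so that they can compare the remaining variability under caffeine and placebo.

1. Before exclusions, code R_k = +0.5 for response repeats and −0.5 for switches at lags 1–8. Priming can look position-bound at lag one yet transfer from older trials.
2. Estimate same-position and different-position benefits for all lags together. Evidence for delayed transfer is thin, but any you miss remains in your residuals.
3. Fit the predictor H = Σ R_k λ^(k−1) g(d_k), with retention λ and target separation d. Compare g = 1, same-position-only and exp(−d/σ) by AIC, because transfer may be partial.
4. Check predicted lag profiles before correcting, since even the winner can misfit.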